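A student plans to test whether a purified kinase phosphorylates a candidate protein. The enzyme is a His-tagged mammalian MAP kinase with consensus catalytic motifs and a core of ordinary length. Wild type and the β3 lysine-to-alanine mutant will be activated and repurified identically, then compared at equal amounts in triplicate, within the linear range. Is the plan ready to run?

The control depends on one intervention removing an activity, and a large remnant would blur the comparison. Detaching a millipede's leg, for instance, seems to eliminate hydraulic pressure, yet fluid retained inside probably still extends the joints.

For a comparable error here, the enzyme would have to work well without its lysine. A divergent DYRK can do so, keeping about half its activity despite being dominant negative, which is why unusual motifs or large core inserts call for a mutant panel.

This enzyme has neither. In conventional kinases, losing the lysine ordinarily brings activity close to background, and a linear assay will preserve that contrast. The plan is ready. Run it with the lysine mutant, and take reproducible labelling well above that control as evidence of phosphorylation by the kinase in vitro.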